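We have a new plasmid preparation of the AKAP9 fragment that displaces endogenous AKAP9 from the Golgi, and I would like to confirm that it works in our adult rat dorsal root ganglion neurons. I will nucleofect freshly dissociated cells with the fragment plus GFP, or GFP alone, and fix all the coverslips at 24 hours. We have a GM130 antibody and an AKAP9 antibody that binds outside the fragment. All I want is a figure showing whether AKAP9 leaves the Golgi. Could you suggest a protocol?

Your design suits the question. This fragment causes trouble when neurons must stay alive for long recordings, because it reduces their long-term viability and dying cells can look like failures of axon initiation. For that work, one would start with a validated CRISPR knockout. You are fixing at 24 hours and asking only where AKAP9 is, so later survival does not enter into your result.

1. Split each dissociation between fragment plus GFP and GFP alone. Match the total DNA, making up the difference with empty vector.
2. Nucleofect, plate on coated coverslips and culture both groups side by side.
3. Fix everything at 24 hours, using a fixative that suits both antibodies and preserves your marker.
4. Permeabilize, block and stain for AKAP9 and GM130 in one batch. Your AKAP9 antibody will report the endogenous protein without detecting the fragment. Include a coverslip without primary antibodies to assess background.
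5. Choose intact, GFP-positive neurons without looking at the AKAP9 channel, applying the same criteria to both groups.
6. Collect confocal stacks through the cell body. Set the acquisition on control cells so that nothing saturates, then leave the settings unchanged.
7. With the files coded, outline the Golgi from the GM130 signal. Measure mean AKAP9 intensity within that outline and in nearby cytoplasm, and subtract background from each.
8. Compare Golgi AKAP9 intensity and the Golgi-to-cytoplasm ratio between groups. Repeat with independent cultures, treating each animal as a replicate.

Displacement will appear as weaker AKAP9 staining over a Golgi that you can still identify by GM130. Show representative cells at identical display settings beside the measurements, and describe the result as displacement at 24 hours.

You need neither a knockout nor a survival time course for that figure. Go ahead with the fragment and fix as planned.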